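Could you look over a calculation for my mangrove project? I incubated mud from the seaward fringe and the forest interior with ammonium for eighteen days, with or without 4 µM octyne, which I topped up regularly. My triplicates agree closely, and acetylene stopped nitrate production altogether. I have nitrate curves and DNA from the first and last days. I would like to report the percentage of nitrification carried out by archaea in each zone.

Most people would first divide the octyne rate by the control rate. That credits archaea with any bacterial activity escaping the inhibitor, which can be substantial in sediment despite top-ups. Neither tight triplicates nor successful acetylene controls exclude this.

Run bacterial amoA qPCR on your DNA before calculating percentages. An increase under octyne, alongside nitrate production, indicates incomplete inhibition. If you find one, measure archaeal amoA too and model growth and nitrate across all treatments, estimating residual bacterial activity separately for each zone. Meanwhile, write "octyne-resistant nitrification, which may include bacteria."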